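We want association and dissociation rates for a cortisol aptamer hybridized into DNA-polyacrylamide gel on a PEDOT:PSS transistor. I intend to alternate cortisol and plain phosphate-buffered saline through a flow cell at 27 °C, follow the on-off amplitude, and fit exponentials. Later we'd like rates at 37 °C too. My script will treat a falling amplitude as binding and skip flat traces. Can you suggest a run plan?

The usual approach treats the trace as occupancy multiplied by a constant of fixed sign, but here that factor can change sign or approach zero with temperature. A pair of cortisol aptamers are known to switch from a decrease to an increase on warming. One is also silent at 25 to 30 °C while binding in solution. Your script could skip real binding at 27 °C and mistake washout for association at 37 °C.

Before collecting kinetics, inject a near-saturating dose, well above the solution dissociation constant, at about 21, 25, 27, 35 and 37 °C. Equilibrate the feed and cell together, and record the signed plateau change. Require repeatable results and flat vehicle-only and nonspecific DNA controls.

If a temperature is silent, use isothermal titration calorimetry there, with a dilution control, to see whether the free aptamer binds. That won't supply the missing rates in the gel.

Define association by injection timing and let the fitted amplitude take either sign. Fit only responsive temperatures, separately, and report apparent rates, since transport through the gel may contribute.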